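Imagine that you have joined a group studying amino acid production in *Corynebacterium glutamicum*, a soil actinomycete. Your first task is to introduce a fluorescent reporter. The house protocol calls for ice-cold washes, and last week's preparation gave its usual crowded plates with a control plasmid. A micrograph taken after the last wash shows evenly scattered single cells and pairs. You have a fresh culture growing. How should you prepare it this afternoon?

Some of you will remember that soil actinomycetes can respond badly to cold washing. *Nocardia cholesterolicum* can gather into clumps and transform poorly, probably because buried cells meet less DNA and experience the pulse unevenly. Room-temperature washes are the first thing to try there, although the evidence comes from just one strain.

Now think about our micrograph. These cells had already been through every cold wash, and they were still separate. Pairs are normal for dividing corynebacteria. The cells also transformed well. We have no clumping to cure, so we follow the house protocol.

First, grow the culture to the density that protocol specifies, and cool your wash solutions and cuvettes while you wait. Second, chill the culture and collect it in a refrigerated centrifuge. Third, carry out the usual ice-cold washes, resuspending fully each time. Glance at the tube as you go, because it should look uniformly milky. Fourth, take up the pellet in the prescribed small volume of cold glycerol solution and leave it on ice.

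Fifth, set up three aliquots, one with the reporter, one with the control plasmid and one without DNA. Pulse them at the settings established for this strain. Sixth, add recovery broth promptly, follow the normal recovery procedure, and spread a known fraction on selective agar.

When colonies appear, make sure the plate without DNA is blank, and confirm your candidates by PCR. Give any resistant colony that tests negative a second test, since colony PCR can miss a real transformant. Finally, multiply the micrograms of DNA by the fraction plated, and divide your colony count by that product. This is your efficiency, which you can compare with the group's records.

What justifies the ice bucket today is that this very strain stays dispersed and takes up DNA after cold washing.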